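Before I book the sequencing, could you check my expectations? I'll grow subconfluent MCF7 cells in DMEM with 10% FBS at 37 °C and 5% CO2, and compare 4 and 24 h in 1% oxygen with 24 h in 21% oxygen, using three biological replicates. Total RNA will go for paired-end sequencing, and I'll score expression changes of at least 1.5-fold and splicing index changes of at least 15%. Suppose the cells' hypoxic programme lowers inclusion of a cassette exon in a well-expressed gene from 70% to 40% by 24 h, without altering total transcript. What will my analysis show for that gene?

You should see it called as alternatively spliced at 24 h, with more exon skipping in hypoxia, but not as differentially expressed. Inclusion falls by 30 percentage points, twice your threshold, while total transcript stays at about 1-fold. Would losing the exon's reads mimic downregulation? A typical cassette exon is a small part of the transcript, and only an extra 30% of molecules lose it, so gene counts would dip by roughly a few percent, nowhere near 1.5-fold. At normal splicing-analysis depth, a well-expressed gene should provide enough junction reads to resolve this shift with three replicates. Whether it also passes at 4 h depends on how quickly the spliced pool turns over.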